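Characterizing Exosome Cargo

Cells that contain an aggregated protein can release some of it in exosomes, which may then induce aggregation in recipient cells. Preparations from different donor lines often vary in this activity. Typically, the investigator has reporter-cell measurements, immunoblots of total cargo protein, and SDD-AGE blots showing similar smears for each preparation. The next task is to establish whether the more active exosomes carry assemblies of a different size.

Cross-link the intact exosomes before adding any detergent. SDD-AGE disrupts SDS-sensitive assemblies and resolves small oligomers poorly, so similar smears can conceal marked differences.

Match samples in PBS for target protein, treat with 0.005% glutaraldehyde for 15 minutes at 37°C, and quench with Tris. After SDS-PAGE and immunoblotting, compare the proportions of monomer, discrete oligomers, and larger material.

Always process exosomes carrying only the soluble protein in parallel. They can produce a cross-linked smear even when the corresponding lysate remains monomeric, so smearing alone does not establish aggregation.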